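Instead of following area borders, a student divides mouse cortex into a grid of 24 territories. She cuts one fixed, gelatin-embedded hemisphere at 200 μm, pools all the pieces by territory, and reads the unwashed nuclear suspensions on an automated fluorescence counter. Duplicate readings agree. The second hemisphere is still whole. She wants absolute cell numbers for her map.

**Can she report the counts directly?**

No. Slicing and subdividing can invisibly remove a quarter or more of the nuclei, and duplicates share that deficit.

**What should she do?**

She should count the opposite cortex whole, matching boundaries and white matter, then multiply each territory by that animal's intact total divided by its grid sum. This assumes symmetry and uniform loss.

**What if that hemisphere were unavailable?**

For similar processing, she could report estimates using a borrowed factor of 1.4. Support is limited, so she should allow at least 1.25-1.6 and calibrate later.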